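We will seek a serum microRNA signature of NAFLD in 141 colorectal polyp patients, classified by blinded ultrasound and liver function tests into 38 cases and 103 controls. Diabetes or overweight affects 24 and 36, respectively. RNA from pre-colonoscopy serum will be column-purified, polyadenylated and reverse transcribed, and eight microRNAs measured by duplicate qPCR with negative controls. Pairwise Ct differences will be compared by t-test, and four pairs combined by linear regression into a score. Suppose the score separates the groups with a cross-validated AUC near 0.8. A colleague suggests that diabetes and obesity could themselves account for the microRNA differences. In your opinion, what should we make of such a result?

Your colleague's mechanism is reasonable, since diabetes and adiposity can both alter circulating microRNAs, but your numbers let us estimate how much it could explain. Diabetes or overweight affects 63% of cases and 35% of controls. A score that detected that status perfectly, and nothing else, would have 63% sensitivity and 65% specificity for NAFLD, giving an AUC of about 0.64. Real microRNAs would track it imperfectly and do worse. That imbalance alone therefore falls well short of 0.8.

The yes-or-no category does hide severity. Cases may be heavier or more insulin resistant than controls within the same category, which could add some discrimination. To explain everything, though, those graded differences would have to be large, and four microRNA pairs would have to measure them very faithfully while picking up nothing from the liver. A partial contribution is more likely, particularly as fatty, injured hepatocytes can themselves release microRNAs into serum.

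The other thing I would check is what the cross-validation covered. Eight microRNAs give 28 pairs, and choosing four on the full dataset before validating only the regression would flatter the result. With 38 cases, that could add roughly a few hundredths to the AUC, though it is unlikely to create 0.8 from nothing. Pair selection should be repeated inside each training fold.

With that done, I would read the result as a promising signature of ultrasound-defined NAFLD in polyp patients, which the excess of diabetes and overweight is unlikely to explain away. Report the AUC separately for the 60 affected patients (24 cases) and the 81 unaffected patients (14 cases), and test whether the score improves on BMI and diabetes status alone. I would expect separation to persist, perhaps slightly weakened. Diagnostic use would still require an independent cohort, and the result would not show that these microRNAs are specific to the liver.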